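Dear student,

A neuroscientist would naturally assume that a calcium indicator merely watches neurons fire. Yet a slow, sensitive one, strongly expressed in the mouse dentate gyrus, makes the cells more excitable, possibly by buffering calcium, and can bring on seizures weeks later.

Microbiologists meet something similar with a sensor that consumes the heme it reports. A heme-rich mutant can become heme-poor while carrying it, even uninduced, possibly because some enzyme is still made. Both reporters faithfully describe cells that they have changed. Now to your plan.

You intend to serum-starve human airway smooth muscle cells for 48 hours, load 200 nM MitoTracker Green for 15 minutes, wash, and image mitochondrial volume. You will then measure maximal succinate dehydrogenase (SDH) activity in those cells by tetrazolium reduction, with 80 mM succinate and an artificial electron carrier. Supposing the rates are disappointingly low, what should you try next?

Notice that every cell meets a label before its function is read. Anything lodged in working machinery can alter it, and a change shared by all samples passes for normal. Your dye stands where the indicator and sensor stood, so you could blame weak cells for an effect of staining.

Those cases cannot give the direction, but in your cells this loading can lower maximal SDH activity despite extensive washing and the carrier, possibly by binding mitochondrial thiols. Before adjusting the assay mixture, run unstained sister cultures, 20–30 cells per group. If the dye is responsible, they should be faster. For same-cell work, transduce with matrix-targeted GFP for 24 hours before serum withdrawal. On limited evidence, it leaves activity detectably unchanged. It gives higher volume densities than MitoTracker Red, so keep to one label throughout.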